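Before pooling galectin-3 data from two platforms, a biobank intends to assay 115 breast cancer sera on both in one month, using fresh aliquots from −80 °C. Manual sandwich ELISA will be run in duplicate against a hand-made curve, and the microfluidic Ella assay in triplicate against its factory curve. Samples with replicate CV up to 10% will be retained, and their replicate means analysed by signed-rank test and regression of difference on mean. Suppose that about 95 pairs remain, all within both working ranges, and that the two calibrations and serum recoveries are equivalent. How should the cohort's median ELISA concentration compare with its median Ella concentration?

I start with what each instrument senses: label held in an antibody sandwich, read as colour in the ELISA and fluorescence in Ella, then converted through a curve. If the platforms had no real difference, I would see paired differences scattered around zero. What could move that centre?

Replicate scatter is one candidate. A 10% CV gives roughly 7% uncertainty in a duplicate mean and 6% in a triplicate mean, but it pushes values both ways. Across 95 pairs, that leaves roughly 1% uncertainty in the average difference, and the CV filter removes discordant wells without favouring high or low readings. Unequal precision could slightly tilt the regression of difference on mean, but the spread between patients should dwarf that noise.

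I also wonder whether heterophilic antibodies could bridge a sandwich without galectin-3, or serum glycoproteins could mask it. To separate the medians, such interference would have to affect many sera and favour one platform. Equivalent recovery argues against masking, and a few heterophilic outliers would barely move a median.

I therefore expect the two medians to be essentially equal, probably within a few percent, with no systematic shift for the signed-rank test to detect.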